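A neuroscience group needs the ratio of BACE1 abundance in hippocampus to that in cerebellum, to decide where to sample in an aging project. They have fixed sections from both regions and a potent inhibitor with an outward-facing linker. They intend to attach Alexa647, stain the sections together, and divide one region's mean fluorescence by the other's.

That quotient could falsely suggest equal abundance. Intensity is I = B + aNc/(c + Kd), with background B, brightness factor a, accessible enzyme N and free probe c. As Kd grows, both regions approach background.

The dye helps set Kd, even on an exposed linker. At 200 nM probe, a hypothetical hundredfold rise from 4 nM cuts occupancy from 98% to 33%, and washing removes more.

Therefore choose for binding first, provisionally Alexa488, since evidence is sparse. Check its potency against the parent and confirm blockable staining in fixed sections. Then subtract inhibitor-blocked background and divide.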